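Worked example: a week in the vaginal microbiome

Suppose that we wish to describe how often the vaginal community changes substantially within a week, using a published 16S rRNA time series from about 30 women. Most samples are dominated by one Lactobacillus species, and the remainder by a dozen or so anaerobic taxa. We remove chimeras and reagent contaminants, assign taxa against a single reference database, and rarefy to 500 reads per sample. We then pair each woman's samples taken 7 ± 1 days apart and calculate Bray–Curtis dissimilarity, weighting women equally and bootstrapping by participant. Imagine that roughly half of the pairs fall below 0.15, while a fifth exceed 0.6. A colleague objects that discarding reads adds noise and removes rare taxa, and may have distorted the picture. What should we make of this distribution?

The distribution suggests that most weeks bring little or moderate change, while some bring wholesale turnover. Could rarefaction produce this? Bray–Curtis is driven by abundant taxa, so losing rare ones barely moves it. At 500 reads, two samples of an identical community would differ by roughly a few hundredths if Lactobacillus dominates, and by about 0.1 if a dozen taxa share it evenly. That noise slightly inflates the low values, making stability look less common, and cannot generate values above 0.6. The reading holds: the community is nearly unchanged across about half of weekly intervals and changes substantially in about one in five.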